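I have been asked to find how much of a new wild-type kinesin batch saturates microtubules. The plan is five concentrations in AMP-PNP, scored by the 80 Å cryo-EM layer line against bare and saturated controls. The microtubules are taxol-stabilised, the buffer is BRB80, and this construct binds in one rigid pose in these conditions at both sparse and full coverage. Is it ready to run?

The obvious worry is that the microtubules will fall apart on dilution, but the taxol takes care of that.

What gives me more pause is counting molecules through a signal that also needs them neatly arranged. An indirect score misses positives that lack the second property. Screens against the parasite Theileria that score host cell growth overlook compounds that deplete the parasite while the host keeps dividing. The equivalent here would be a motor that binds well but wobbles, dimming the line and making me add protein to a lattice that is already full.

That requires mobile heads, though. This construct is rigid in this nucleotide and buffer across the range of coverage, and I am changing only its concentration. Order stays fixed, so intensity should follow roughly the square of occupancy. I'll run the plan as written and take the lowest concentration at which the line levels off at the saturated control's value.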